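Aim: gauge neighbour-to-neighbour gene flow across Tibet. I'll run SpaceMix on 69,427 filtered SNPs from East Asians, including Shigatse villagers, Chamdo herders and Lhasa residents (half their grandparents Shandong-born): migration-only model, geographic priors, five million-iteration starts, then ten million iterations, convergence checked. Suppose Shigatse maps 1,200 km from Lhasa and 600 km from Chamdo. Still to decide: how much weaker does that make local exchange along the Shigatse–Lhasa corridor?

Your map distances can stand in for local exchange only if local exchange is what produced the allele frequency covariance. The Lhasa sample is the difficulty. With half its grandparents born in Shandong, roughly half its ancestry presumably arrived from lowland eastern China within two generations. A migration-only model has to give that mixture a single location, so it will pull Lhasa towards the lowland samples and away from Shigatse, even if the two places have always exchanged people freely.

That effect is easily large enough. A 50% mixture moves allele frequencies halfway from Tibetan to northern Han values, producing roughly a quarter of the full Tibetan–Han squared frequency difference. This could match or exceed the small differences between neighbouring central Tibetan populations. Geographic priors are unlikely to hold Lhasa in place against 69,427 SNPs, and convergence only shows that the chain has settled under the model you gave it.

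There is also the temptation to read the kilometres as a rate. SpaceMix positions describe genetic similarity through a fitted, nonlinear decay curve, so twice the distance doesn't mean half the migration, even with suitable samples.

You therefore can't say that Shigatse–Lhasa exchange is weaker by any amount from this result. The likeliest explanation for the 1,200 km is recent Shandong ancestry in your Lhasa sample. Rerun with Lhasa residents whose four grandparents were local Tibetans, recruiting them if necessary. Also fit the model with both migration and admixture, where I'd expect Lhasa to move back towards Shigatse and draw on an eastern source, although near 50% admixture the home and source positions can swap. Only a separation that persists in locally descended people would suggest reduced exchange along that corridor.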